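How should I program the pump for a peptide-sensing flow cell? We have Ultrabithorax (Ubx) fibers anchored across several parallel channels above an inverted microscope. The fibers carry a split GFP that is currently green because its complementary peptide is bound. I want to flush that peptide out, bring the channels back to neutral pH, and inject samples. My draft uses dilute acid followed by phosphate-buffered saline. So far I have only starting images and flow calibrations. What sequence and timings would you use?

The detail that matters is that your sensor will return to neutral pH, empty, while anchored to positively charged Ubx. Negative residues around the vacant pocket appear to bind that scaffold and shut out incoming peptide. Dilute acid followed by saline can therefore give you dark channels that never respond, however well you flush them.

Screen the attraction with 1.0–1.25 M NaCl during both stripping and refolding. Even 0.5 M is insufficient, while 1.5 M leaves high background, possibly by trapping old peptide.

Make four solutions, each containing 50 mM Tris and 50 mM NaH2PO4. Give each 10 minutes of contact after the channel has filled.

1. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. Wash at pH 8.75 with 0.3 M NaCl. The lower salt in this one step is intentional.
3. Wash at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. CHAPS helps clear the SDS.
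4. Repeat step 3 with 20 mM imidazole.

The detergents improve contrast somewhat, but cannot replace the salt.

Next, incubate overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Give a parallel channel the same buffer without peptide. Normalize green fluorescence to fiber diameter and Ubx's blue dityrosine signal, then to untreated fibers.

If both channels stay dark, suspect blocked pockets or failed refolding and try more salt. If both are bright, suspect retained peptide or sensor oligomers, and reduce salt, diameter or sensor content. Aim for 10–20 µm fibers made with 10% fusion protein.

These conditions rest on limited work with one sensor, and the mechanism is inferred. Check your device from 0.5 to 1.5 M NaCl in 0.25 M steps, and keep the best ratio of signal with peptide to signal without it. Verify repeated cycling before you depend on it.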